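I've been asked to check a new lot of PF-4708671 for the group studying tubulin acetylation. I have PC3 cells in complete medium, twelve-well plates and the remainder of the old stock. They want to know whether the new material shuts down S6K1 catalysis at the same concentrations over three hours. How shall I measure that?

I'll be disabling one function of a protein that may have several, and collateral losses are easily charged to the intended one. This compound also pushes up Thr389 phosphorylation, and may thereby remove a form of S6K1 that supports acetylation.

That may well happen in my wells. But it misleads only someone who is assigning a downstream effect to catalysis, and I'm comparing two bottles of one compound. Whatever else the molecule does, equally potent lots will do equally.

The standard substrate blot will serve. I'll run matching dilutions of both lots up to 10 µM, include vehicle, and plot phospho-S6 over total S6. If the curves agree, the new lot passes.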